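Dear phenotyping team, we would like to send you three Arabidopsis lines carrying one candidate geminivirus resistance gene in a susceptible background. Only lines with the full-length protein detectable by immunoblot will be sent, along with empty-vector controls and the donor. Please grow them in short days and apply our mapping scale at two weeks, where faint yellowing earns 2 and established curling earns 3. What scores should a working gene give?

Dear colleagues,

A silent transgene would ordinarily be our first concern, but your immunoblots cover that.

Your scale, however, reports two processes with one number, and the less responsive process will obscure the other. Cell biologists meet this when counting holes that cells digest in gelatin. Holes far from the cells can change much more than those underneath, so a pooled count understates the larger shift.

On your scale, a curled plant earns at least 3 however green it stays. A working gene could thus score close to the controls and be written off. One gene taken from a resistant donor can cut viral DNA tenfold or more and leave yellowing at around 1 to 1.5 at two weeks, though it can rise later, while curling is almost unaffected. That pattern rests on a single gene, so we can't promise that yours will repeat it.

We propose scoring yellowing and curling separately, each from 1 to 5, blind and against same-line mocks. Please send seed for ten inoculated plants per line plus those mocks. We will score at 10, 14 and 28 days and run qPCR on young leaves. Success should mean reproducibly less virus and at least one milder symptom than the empty-vector controls in independent lines, whether or not they look like the donor.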